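**Finding which lung cells respond to carbon nanoparticles**

In NF-κB-GFP reporter mice, anti-GFP staining of lung sections and lavage cells is blank 12 hours after instillation of endotoxin-free carbon nanoparticles. Yet in wild-type mice this exposure recruits neutrophils, and alveolar type II cells induce Cxcl1 and Cxcl5, the latter roughly 20-fold. Macrophages are negative by both staining and qPCR. Staining works after lipopolysaccharide (LPS), in both epithelium and macrophages, so a good positive control does not justify excluding unstained cells as responders.

The cause is not established. There may be too little GFP to detect, or type II cells may respond through another pathway. Either way, qPCR of isolated populations is a workable way to identify responders without requiring GFP signal. Claiming NF-κB activation needs direct evidence in that population.

The blank result is known for one reporter line. Whether it extends to other lines, staining times or sterile stimuli is not established.

**A workable preparation**

Instil 20 µg of particles in 50 µl of pyrogen-free water, with water alone as the vehicle control. Harvest at 12 hours, sampling macrophages at 3 and 6 hours too. For another stimulus, choose the harvest from a time course.

For type II cells, lavage and perfuse the lungs, then inflate with 1.5 ml dispase and 300 µl of 1% low-melting agarose. Digest for 45 minutes at room temperature, mince, and filter through 100, 20 and 10 µm meshes. Capture leukocytes on anti-CD45 and anti-CD16/32 dishes for 30 minutes at 37 °C, then remove fibroblasts by 25 minutes of adherence. Keep the non-adherent cells and confirm their purity by pro-surfactant protein C staining.

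Purify lavage macrophages by two hours of adherence and two rinses. Tnf and Il1b can rise in total lavage cells without rising in purified macrophages, so do not assign a mixed-cell signal to macrophages.

Measure Cxcl1, Cxcl5, Tnf and Il1b in each population. Subtract the mean Ct of Actb and Hprt from the target Ct to get ΔCt. Fold induction is 2^(−ΔΔCt), where ΔΔCt is exposed minus vehicle ΔCt for the same population. Include a positive control before calling cells unresponsive; 0.1 µg of instilled LPS works for macrophages.

**Deciding whether to use staining**

In the mice you stain, including vehicle and LPS groups, measure lavage neutrophils and spare-lobe Cxcl1 and Cxcl5.

- If LPS gives no staining, troubleshoot the stain.
- If your stimulus stains above vehicle, use imaging alongside qPCR.
- If nothing rises, revisit delivery, dose and timing.
- If inflammation rises without staining, or you cannot check, isolate populations for qPCR.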